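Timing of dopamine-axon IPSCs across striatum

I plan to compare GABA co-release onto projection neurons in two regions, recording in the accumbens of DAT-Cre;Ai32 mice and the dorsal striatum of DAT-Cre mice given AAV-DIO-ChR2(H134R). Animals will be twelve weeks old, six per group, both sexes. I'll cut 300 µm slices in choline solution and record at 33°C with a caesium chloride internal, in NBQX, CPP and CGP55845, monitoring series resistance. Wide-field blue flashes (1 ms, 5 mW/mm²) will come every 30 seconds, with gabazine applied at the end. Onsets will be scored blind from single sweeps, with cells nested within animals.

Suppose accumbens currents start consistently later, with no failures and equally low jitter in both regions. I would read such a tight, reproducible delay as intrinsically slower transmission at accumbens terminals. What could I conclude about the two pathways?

The interval between a flash and an IPSC includes the time for ChR2 to bring the axon to threshold, followed by spike propagation, release and receptor opening. Attributing a delay to the terminals requires the earlier steps to take equally long in both preparations.

Several possible distortions are reasonably controlled. Temperature and solutions are shared, series resistance is monitored, and 30 seconds between flashes limits short-term depression. Glutamate blockade and low jitter make a polysynaptic relay unlikely, while gabazine will confirm that GABA-A receptors carry the current. Dendritic filtering could differ between regions, but caesium reduces it, and it usually affects rise time more than onset.

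The time to threshold is harder to dismiss. Both groups express ChR2(H134R), but Ai32 supplies it from a single genomic locus, whereas AAV can deliver many copies and often gives stronger expression. Identical flashes therefore need not produce equal photocurrents. Axons with less opsin depolarise more slowly and may fire after a 1 ms flash has ended, while the channels are still closing. The resulting lag could be roughly a millisecond, comparable to the synaptic delay itself. Because every accumbens recording comes from Ai32 mice, this lag would look exactly like a regional difference.

Low jitter and an absence of failures do not exclude that explanation. A weaker photocurrent can still cross threshold at nearly the same late moment on every sweep, and summing many axons hides individual variability.

The result would show only that light-evoked currents start later in the Ai32 accumbens preparation, and there is a high risk of mistaking slower optical activation for slower transmission. That confound is clear, although its size is uncertain. Two changes are warranted. First, record both regions in the same DAT-Cre;Ai32 animals. Second, since axonal expression and excitability may still differ, measure IPSC onset from the light-evoked axonal volley across a range of intensities. A delay persisting from spike to current would support slower transmission in the accumbens.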